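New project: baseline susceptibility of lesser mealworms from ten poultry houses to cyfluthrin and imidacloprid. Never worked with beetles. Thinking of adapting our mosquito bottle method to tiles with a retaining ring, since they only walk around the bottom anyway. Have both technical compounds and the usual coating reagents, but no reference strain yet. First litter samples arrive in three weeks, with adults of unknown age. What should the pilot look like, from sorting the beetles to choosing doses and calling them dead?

Tiles should work, but first check whether imidacloprid needs an adjuvant. From acetone alone it can crystallise on glaze and be poorly picked up, making susceptible beetles look resistant. Practise on feeder-supplier Alphitobius diaperinus now, and request a susceptible strain.

1. Sieve out adults and hold each house separately for a week at about 27°C and 60% humidity, with untreated feed and water. Active, unsexed adults are fine for the pilot. Keep breeders for known-age offspring.

2. Spread 0.5 mL over a 9 cm circle on glazed tile and dry for an hour. A 127 µg/mL solution gives 10 mg/m². Clamp on a glass ring, since beetles push into gaps, and ensure the deposit reaches the edge, where they gather.

3. Use plain acetone for cyfluthrin. Compare imidacloprid with 0, 800 and 2,000 ppm MERO (rapeseed oil methyl ester), each with its own blank. Tiles can need more oil than bottles for mosquitoes, so 2,000 is the likeliest choice, though beetles may differ. Keep the lowest harmless level giving consistent kill, fixed across doses.

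4. Range-find at 0.1, 1, 10, 100 and 500 mg/m², with two tiles of ten beetles each. Keep the top doses even if your bottle figures suggest less, because imidacloprid can be much weaker on tiles even with MERO. Start with 24 hours of exposure, then transfer to clean dishes with food.

5. Score at transfer and 48 hours later, checking again on day seven during the pilot because knocked-down beetles can recover. They also feign death, so prod them and wait a minute. Record walking, moribund (unable to walk normally) and dead (motionless) separately, on filter paper for grip.

6. Run six doses spanning 10 to 95% mortality, with 20 beetles per dose on each of three days. Allow 1,200 per house for both compounds. Apply Abbott's correction for 5 to 20% control mortality, and repeat above that.

If imidacloprid kill still plateaus, apply 1 µL topically in acetone, which removes variation in pickup. Until the reference strain arrives, report LC50s and differences between houses without calling any susceptible.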